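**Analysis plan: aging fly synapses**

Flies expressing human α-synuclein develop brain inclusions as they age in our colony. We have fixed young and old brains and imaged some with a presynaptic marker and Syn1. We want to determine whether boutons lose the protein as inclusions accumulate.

Additional brains of both ages will be stained with the marker and an antibody to the C-terminus of α-synuclein. This is necessary because Syn1 recognizes residues 91–99, which aggregates may cover, imitating loss. Within marker-defined boutons, we will average background-corrected signal per fly and compute 100 × (1 − old mean / young mean) for each antibody. These values will take priority over positive-bouton counts, which can depend heavily on the antibody. Depletion will be claimed only if both decline. Masking is not established, so a Syn1-only deficit will be reported as unresolved.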